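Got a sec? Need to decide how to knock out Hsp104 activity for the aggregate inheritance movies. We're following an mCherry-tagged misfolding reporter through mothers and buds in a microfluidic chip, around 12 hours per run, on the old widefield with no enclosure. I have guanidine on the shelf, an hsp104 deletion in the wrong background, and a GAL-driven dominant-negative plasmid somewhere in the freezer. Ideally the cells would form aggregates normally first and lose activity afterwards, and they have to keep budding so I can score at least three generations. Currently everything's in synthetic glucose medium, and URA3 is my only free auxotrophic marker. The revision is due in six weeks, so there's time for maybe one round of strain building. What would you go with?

I'd use guanidine, provided you can hold the chip near 30°C. It inhibits Hsp104 quickly, works in glucose and lets aggregates form first. The catch is your unheated microscope: growth will be slower, and the usual 3 mM, nearly harmless at 30°C, can slow or stop even wild type on plates at about 22°C. Whether it does so in a chip needs checking. Borrow a stage heater, plus an objective heater if you use oil, and measure the temperature at the chip.

This week, run a full 12-hour pilot with 0, 0.5, 1, 2 and 3 mM at your real imaging temperature, adding 5 mM only if warmed. Form aggregates, switch medium, and allow about an hour before scoring. Low doses may inhibit Hsp104 incompletely, so take the lowest that blocks clearance of heat-induced foci while allowing three divisions, probably 3 mM if warmed. A parallel tube culture at the same temperature will help separate drug toxicity from light damage.

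Start the backup now, since you only get one round of building. Move the dominant-negative allele into an estradiol-inducible system that carries both the transcription factor and the target promoter on one URA3 construct. That keeps you in glucose and becomes my first choice if budding stalls in guanidine. Try roughly 10 to 100 nM estradiol, allow a couple of hours for expression, and include an empty vector. A CUP1 promoter with 50 to 100 µM copper is simpler, though leakier.

The existing GAL plasmid is the fallback if cloning fails, assuming it's URA3. You'd need to pregrow in raffinose, add 2% galactose and repeat your controls, and slower growth could cost you the third generation. I'd skip the deletion because it can't give you normal aggregate formation followed by inhibition.

Whichever you use, avoid pregrowing cells under inhibition, since that cures [PIN+] and changes how some reporters aggregate. Score inheritance per division so that slower cycling doesn't masquerade as altered retention. If both methods work, a few dominant-negative movies will also answer the reviewer who asks about guanidine's specificity.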